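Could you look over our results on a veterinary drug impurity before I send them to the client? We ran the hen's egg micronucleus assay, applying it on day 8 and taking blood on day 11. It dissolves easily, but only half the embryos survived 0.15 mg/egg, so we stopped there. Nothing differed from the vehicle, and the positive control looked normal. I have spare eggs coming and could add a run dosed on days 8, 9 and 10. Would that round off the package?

Use those eggs for one application on day 9 instead, and hold the report. Your top dose is far short of 1 mg/egg, and in that region embryo death can hide a genotoxin. Slightly older embryos may withstand twice to ten times as much, which can be enough to expose it. Three applications might increase the total delivered, but they are not known to improve detection.

First, find the limit again with day-9 eggs. Since solubility is good, carry the series beyond 1.5 mg/egg and identify the highest dose at which 40% or more survive. Give this the most care, because staying at 0.15 mg would throw away the reason for waiting.

Next, set up a minimum of three doses reaching that limit, plus vehicle and positive controls. Allow as many as 18 eggs wherever you expect losses. Take blood on day 11 as before, and read 1,000 erythrocytes per egg from six living eggs in every group.

For the analysis, replace each egg's count x with √x + √(x+1), then calculate group means. Check them against your similarly transformed historical controls. The vehicle must be at or below its historical mean plus two standard deviations, and the positive control at or above its historical mean minus two.

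Then look for either of two signals: a dose mean more than four standard deviations above the historical vehicle mean, or a one-sided umbrella Williams test with P < 0.05. Before calling the impurity positive, make sure the rise lies outside your historical range and either follows dose or repeats. If a valid run stays flat up to the new toxic limit, you can report a negative, stating both schedules.

Tell the client that this follow-up has a small evidence base and that the tolerance shift is unexplained. Your two survival curves will show whether it occurs with this impurity.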